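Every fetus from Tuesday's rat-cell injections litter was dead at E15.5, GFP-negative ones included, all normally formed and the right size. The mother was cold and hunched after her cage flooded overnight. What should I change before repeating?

Fix the cage, and leave the injection protocol alone. The flood almost certainly killed this litter by chilling the mother. The fetuses were normally formed and the right size, so they were developing well until shortly before you found them, and the GFP-negative ones died too. Trouble from rat cells would usually track with contribution and show up as earlier resorptions, small fetuses or malformations.

Ask the facility to find out whether the bottle or the automatic valve leaked, replace it, and check the other cages on that rack, especially any holding your remaining recipients. Keep bedding and nesting material clear of the valve, since material pushed into it is a common cause of floods. Check for drips after every cage change, and add a late afternoon look at pregnant females. Report the incident to the veterinary staff if you haven't already. Any other wet animal needs drying, a warm dry cage and a prompt veterinary check.

Then repeat with the same cells, cell number and embryo stage. If numbers allow, spread the embryos over at least two or three recipients in different cages, so that one accident cannot take the whole experiment.

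If you kept the fetuses, they are still worth scoring. The proportion that are GFP positive and the rough distribution of signal will tell you whether the injections worked. Compare them with negative littermates, because dead tissue autofluoresces, and confirm by rat-specific PCR if needed. Don't rely on them for flow, RNA or fine histology, and record the litter as a husbandry loss, excluded from your survival figures.

I would only reconsider the protocol if late deaths recur in a healthy mother in a dry cage. In that case, transfer uninjected embryos alongside the next batch.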